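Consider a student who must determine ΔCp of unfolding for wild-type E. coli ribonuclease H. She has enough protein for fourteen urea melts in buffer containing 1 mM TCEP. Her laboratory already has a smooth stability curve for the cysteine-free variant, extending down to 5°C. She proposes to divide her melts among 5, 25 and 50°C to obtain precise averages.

Three temperatures will fit a three-parameter curve perfectly even when one value is misleading. Here the 5°C value would be. Below 15°C, the apparent ΔG of the wild type stays nearly level instead of declining, and her design would underestimate ΔCp by roughly a quarter. The effect depends on one cysteine and survives both TCEP and overnight equilibration, so the variant offers no reassurance. Its mechanism is unsettled.

She should run duplicates at 15, 25, 35, 42 and 50°C, provided the protein stays soluble with clear native baselines. The remaining four melts, equilibrated at least overnight at 5 and 10°C, serve as checks.

Using the data from 15°C upward, she fits

ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)],

with temperatures in kelvin, Ts the temperature of peak stability and ΔHs the enthalpy there. She then overlays the checks on the extrapolated curve. Those lying systematically above it, beyond replicate and prediction error, are reported but left unfitted. Finally, she bootstraps replicates for an interval and states how ΔCp changes with the cutoff.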